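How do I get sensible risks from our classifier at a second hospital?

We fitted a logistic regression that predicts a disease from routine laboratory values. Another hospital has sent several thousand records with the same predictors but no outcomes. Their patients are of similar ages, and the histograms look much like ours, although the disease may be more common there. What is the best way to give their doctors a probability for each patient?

Most people would first run expectation-maximisation on those records to infer prevalence. That requires unchanged predictor distributions within the diseased and non-diseased groups, which similar histograms cannot establish. Other site differences get read as disease and magnified. Suppose the groups' mean scores are 0.25 apart. An analyser difference that adds 0.02 to scores then resembles eight percentage points of prevalence. More records will not remove that bias, and bootstrapping will not expose it. Simple averaging can be less biased, but it is drawn towards your training prevalence and is also undependable.

Ask the hospital for reference diagnoses on a random sample, chosen without regard to score. A hundred patients fix prevalence, π, to roughly ±10 percentage points. With training prevalence t, convert each prediction p into q:

logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)].

Even the correct π does not guarantee improvement, so compare calibration plots and deviance on held-out confirmed patients. Refit the intercept and slope if calibration stays poor, and select the cutoff locally.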